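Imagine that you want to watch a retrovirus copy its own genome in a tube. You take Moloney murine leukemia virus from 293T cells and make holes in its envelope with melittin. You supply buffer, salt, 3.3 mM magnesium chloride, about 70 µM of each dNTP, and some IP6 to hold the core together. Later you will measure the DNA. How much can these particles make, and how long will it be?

With that recipe, you will get a poor yield and almost nothing as long as 1.5 kb. You also need ribonucleotides, even though you are making DNA. Add either ATP or CTP at 6.7 mM, and hold IP6 between 40 and 80 µM. If you try ten times as much IP6 instead, you get some synthesis, but nowhere near the full amount.

Now, why should a ribonucleotide help? We don't know the mechanism. You might suggest that it steadies the core, and it does. But GTP and UTP steady the core too, and at the same concentration they fail to restore synthesis. So ATP and CTP are probably doing something besides stabilization. You might also suggest that they bind magnesium. Again they do, but so do GTP and UTP, which makes it hard to credit magnesium binding with the entire effect.

Fortunately, the remedy works in this buffer whatever the explanation. When you set up this reaction, put in 6.7 mM ATP along with your IP6 and dNTPs.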